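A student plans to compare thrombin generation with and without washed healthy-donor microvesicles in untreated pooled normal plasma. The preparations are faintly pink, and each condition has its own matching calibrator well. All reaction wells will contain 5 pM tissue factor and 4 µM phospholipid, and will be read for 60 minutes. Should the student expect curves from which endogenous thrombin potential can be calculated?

Model answer: Colour can distort fluorescence, but the matching calibrators correct for it. The design does resemble one in which an inhibitor in the medium holds back a weak stimulus until recording time runs out. When vesicles alone start the reaction, tissue factor pathway inhibitor does just this, and must be blocked with antibodies, in plasma collected with little contact activation.

That problem requires a weak trigger. These wells contain 5 pM tissue factor with ample phospholipid, a standard combination that readily starts normal plasma despite its inhibitors.

The student should expect thrombin to rise within minutes and return to baseline well inside the hour, although the vesicles may add little to so strong a stimulus. The plasma can be used untreated, with the usual duplicates, and endogenous thrombin potential calculated normally.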